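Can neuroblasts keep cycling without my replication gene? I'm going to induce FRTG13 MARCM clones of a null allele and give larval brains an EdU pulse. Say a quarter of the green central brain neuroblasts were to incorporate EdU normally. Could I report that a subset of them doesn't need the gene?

You could be crediting mutant cells with DNA synthesis done by heterozygotes. Larval central brain neuroblasts commonly go green without recombination, by ceasing to express an intact tub-GAL80, and their lineages look just like clones. Start from one GAL4 and two tub-GAL80 copies, both beyond the FRT on one arm. Compare clone counts in about 20 lobes apiece from matched unshocked and shocked siblings. Most importantly, genotype the EdU-positive clones without using GAL4: stain for your protein or, if it lingers, try a distal GAL80-arm marker that true clones lose. Base your claim only on confirmed mutants.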